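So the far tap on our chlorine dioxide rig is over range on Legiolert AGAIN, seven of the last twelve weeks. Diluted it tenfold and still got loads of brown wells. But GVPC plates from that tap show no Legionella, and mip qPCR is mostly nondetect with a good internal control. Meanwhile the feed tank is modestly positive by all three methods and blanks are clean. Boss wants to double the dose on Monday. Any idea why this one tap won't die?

What's surviving at that tap probably isn't Legionella, and I'd hold off doubling the dose. Pseudomonas aeruginosa and some other bacteria can turn Legiolert wells brown when abundant, and a far tap with little residual suits them. Once established, they can saturate its trays week after week while the tank gives true positives. Enough L. pneumophila to max out a tray should be obvious by uninhibited qPCR, and your feed tank shows that all three methods can detect your strain. A heavy load of an interfering organism can easily outlast a tenfold dilution.

The quickest test is on the trays you already have. In a biosafety cabinet, draw from five to ten randomly chosen brown wells per tray, large and small, using positive feed tank wells as controls. Run mip qPCR on diluted broth, and streak onto blood agar, GVPC and BCYE with and without cysteine. True positives should give a strong, early signal. Negative or very late qPCR with heavy growth on blood agar in a day or two points to an interferer, which MALDI-TOF or 16S sequencing can usually identify. You could know by Monday.

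If only some wells confirm, test the rest and recalculate from the confirmed large and small wells, or report the tray as unquantifiable. MPN is nonlinear, so don't scale it by the fraction confirmed.

If the wells all confirm, the likeliest explanation is that the methods are getting different water, such as first draw for Legiolert and later water for the rest. Split one well-mixed, thiosulfate-neutralized liter three ways. If they still disagree, check recovery with a spiked sample, because filtration losses can affect both plates and qPCR without showing in an amplification control. Check the GVPC plates for overgrowth too.

Meanwhile, measure chlorine dioxide and heterotrophic counts at that tap before and after flushing. If flushing restores the residual and drops the counts, clean or replace the tap and its tubing and remove any dead leg. If the residual stays low, there's demand along the line, and more turnover or a higher dose may be justified.

I'd tell your boss that changing the dose now would disrupt the experiment over an unconfirmed signal. Flag those seven results as presumptive, and if the wells don't confirm, follow that tap by GVPC and qPCR, since false positives don't prove it's clear. Check wells from every positive tray before discarding it, and judge the dose only on confirmed results.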